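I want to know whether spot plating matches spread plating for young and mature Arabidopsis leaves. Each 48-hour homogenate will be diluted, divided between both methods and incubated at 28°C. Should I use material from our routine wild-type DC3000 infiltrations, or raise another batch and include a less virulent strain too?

Your bacteria do alter the tissue they test, which matters whenever groups are compared through such a probe. A tagged yeast prion fragment, for example, can erase a mutation's effect on aggregate size. Likewise, wild-type DC3000 can hide young leaves' greater susceptibility to a coronatine-deficient mutant, probably by suppressing salicylic acid defenses. Labs' findings vary, so resistance comparisons should check both strains.

You, however, are comparing two counts of one homogenate. Whatever coronatine did in the leaf is already settled when you divide it, and cannot favor either method.

Use the routine material. Mix each dilution well, correct for plated volume, and examine the paired differences in log counts for each leaf age.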